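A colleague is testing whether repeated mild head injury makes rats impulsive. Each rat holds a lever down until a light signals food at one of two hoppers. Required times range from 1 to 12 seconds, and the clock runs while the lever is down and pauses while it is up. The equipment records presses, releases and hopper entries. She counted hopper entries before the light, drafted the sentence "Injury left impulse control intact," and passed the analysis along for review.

The sentence goes beyond the analysis, which addresses only completed premature responses. A rat can also release the lever, stop itself and press again. Such incomplete responses take less effort, tend to be several times more common, and can differ between groups whose hopper counts look alike. The essential revision is to recover them from the lever record.

1. Label every release before the light. A prompt re-press with no hopper visit is a premature initiation. A hopper entry before the light is a false alarm.

2. With injury status hidden, inspect release durations and set limits that remove switch bounce and long breaks. Consult video if available, because a harsh filter deletes real initiations.

3. Drop any correction trials, then divide each rat's two counts by its remaining trials. One trial can contribute several events.

4. Fix a boundary between short and long holds, perhaps four seconds, before comparing groups again. Plot both rates against scheduled hold time. Pooling in many easy trials can bury an effect.

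5. For each rate, test injury, hold length and their interaction, allowing for sex and repeated measures. See whether a few rats drive the answer. Compare completed trials and mean reaction times, since injury might affect learning, motivation or movement.

6. Present both rates as main outcomes, and rewrite the conclusion around them.

Attention lapses need a separate measure, as wrong choices and omissions may be scarce. For each rat and hold category, compute reaction-time skewness as n × Σ(x − mean)³ / [(n − 1)(n − 2)s³], with x a reaction time, n the number of trials and s the sample standard deviation. Make sure no high value rests on one trial.

Initiations will not always be the more sensitive outcome, and hyperactivity could contribute to them. An independent activity test would help address that possibility.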